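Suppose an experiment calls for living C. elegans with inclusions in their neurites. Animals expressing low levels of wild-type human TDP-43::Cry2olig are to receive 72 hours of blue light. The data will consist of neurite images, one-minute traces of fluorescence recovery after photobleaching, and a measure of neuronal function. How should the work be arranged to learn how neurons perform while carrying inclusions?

A bleached inclusion brightens when unbleached molecules move into it. A flat trace therefore means that little exchange occurred in that minute.

Now imagine an inclusion losing its material evenly over twelve hours. Each minute removes 1/720 of the starting amount, about 0.14%, which is too little to notice. A flat trace thus fits both a permanent inclusion and one that will be gone tomorrow.

These neurite inclusions are in fact temporary. They look immobile through six hours of darkness and disappear after roughly twelve. Whether they fall apart or neurons remove them is undecided.

It follows that lifetime must be measured over hours, and because labs' results differ, in your own strain. Count inclusions per fixed length of intact neurite at 0, 6, 12 and 24 hours and at the assay's intended end, holding settings constant and comparing with age-matched unlit siblings. Blue imaging light can reactivate Cry2olig, so each point needs its own cohort.

Begin the functional assay at lights-off and complete it within six hours, or before any earlier decline.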